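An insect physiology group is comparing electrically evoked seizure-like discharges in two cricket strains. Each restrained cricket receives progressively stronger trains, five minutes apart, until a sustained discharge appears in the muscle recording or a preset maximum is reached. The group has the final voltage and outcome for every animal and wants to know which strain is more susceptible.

Let h(k) be the probability of seizing at step k after all earlier steps have failed. The overall fraction seizing is p = 1 − ∏[1 − h(k)].

With fixed thresholds, skipping early steps merely moves their responders to a later step, leaving p unchanged. If weak trains protect the animal, they reduce later h(k), and skipping them can raise p. One ladder cannot distinguish this protection from high thresholds. Limited fly evidence suggests that it occurs, outlasts five-minute rests and varies by genotype. Whether crickets share it needs checking.

It follows that two schedules are required. Randomly assign fresh crickets of each strain to the original ladder or one starting well above typical responder thresholds, with the same maximum. Confirm that non-responders still respond to single pulses. Compare strains' seizing fractions within each schedule by Fisher's exact test.

For strains A and B, calculate D = (pA − pB at low start) − (pA − pB at high start), with standard error √Σ[p(1−p)/n] across the four groups of size n. A gap confined to the low start suggests stimulation history, while a gap under both supports different baseline susceptibility.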